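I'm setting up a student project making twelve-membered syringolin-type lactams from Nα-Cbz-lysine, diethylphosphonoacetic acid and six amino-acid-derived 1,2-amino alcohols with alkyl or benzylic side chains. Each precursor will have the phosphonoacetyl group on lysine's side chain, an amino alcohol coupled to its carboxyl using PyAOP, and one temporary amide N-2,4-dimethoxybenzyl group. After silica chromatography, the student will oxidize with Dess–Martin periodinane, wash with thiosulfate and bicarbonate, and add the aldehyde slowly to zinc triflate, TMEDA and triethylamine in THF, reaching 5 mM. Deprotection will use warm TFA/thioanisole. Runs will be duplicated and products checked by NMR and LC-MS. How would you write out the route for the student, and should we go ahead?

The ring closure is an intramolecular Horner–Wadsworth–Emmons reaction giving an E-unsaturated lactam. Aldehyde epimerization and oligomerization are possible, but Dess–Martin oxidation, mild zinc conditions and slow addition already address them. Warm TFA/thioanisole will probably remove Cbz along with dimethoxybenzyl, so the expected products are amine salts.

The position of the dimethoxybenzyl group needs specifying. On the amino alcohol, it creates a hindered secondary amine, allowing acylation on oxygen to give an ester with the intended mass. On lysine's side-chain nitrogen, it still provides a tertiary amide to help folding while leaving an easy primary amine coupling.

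Would the two isomers cyclize equally well once made? A substituent on the central amide could favor a useful turn, but it would also sit beside the aldehyde and might obstruct attack. Principles alone do not rank those effects. Experimental results for these twelve-membered lactams indicate that the group on lysine's ε-nitrogen greatly improves closure, whereas on the central amide it can stop closure entirely, probably through crowding. The evidence on central placement is thin, but it means that even a successful coupling could deliver a useless precursor.

The project should go ahead with dimethoxybenzyl fixed on the ε-nitrogen. The student should reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN, acylate the resulting secondary amine with preactivated diethylphosphonoacetic acid, and couple each unalkylated amino alcohol using PyAOP. Chromatography, oxidation and addition to the zinc mixture over two hours to 5 mM follow. Before deprotection, NMR and LC-MS should show a monomeric E-lactam with no remaining aldehyde.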